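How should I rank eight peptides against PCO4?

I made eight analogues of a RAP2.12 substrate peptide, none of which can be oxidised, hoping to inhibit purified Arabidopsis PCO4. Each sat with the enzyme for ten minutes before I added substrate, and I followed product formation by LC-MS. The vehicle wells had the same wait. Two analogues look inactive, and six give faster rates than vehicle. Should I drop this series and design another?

Your enzyme met the analogues before it met substrate. That order can raise PCO4's rate several-fold, enough to make an inhibitor look like an activator. Binding without turnover may leave the enzyme in a more active conformation, although this is unproven. Your vehicle wells cannot correct for it because they never encounter an analogue.

Before dropping anything, repeat the screen with each analogue in the substrate mix, so the enzyme meets both together. Try 0.1 µM enzyme, 20 µM substrate and 200 µM analogue. Run preincubation as a separate condition, and give both orders vehicle and unrelated-peptide controls. Fit only the linear part of each time course, since fast wells exhaust substrate early.

Calculate R = analogue rate / vehicle rate within each order. Call inhibitors when simultaneous addition puts R below one by more than control scatter, then confirm by dose-response in that order. A higher R after preincubation suggests priming. The series may still prove weak, but your present data cannot settle that.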